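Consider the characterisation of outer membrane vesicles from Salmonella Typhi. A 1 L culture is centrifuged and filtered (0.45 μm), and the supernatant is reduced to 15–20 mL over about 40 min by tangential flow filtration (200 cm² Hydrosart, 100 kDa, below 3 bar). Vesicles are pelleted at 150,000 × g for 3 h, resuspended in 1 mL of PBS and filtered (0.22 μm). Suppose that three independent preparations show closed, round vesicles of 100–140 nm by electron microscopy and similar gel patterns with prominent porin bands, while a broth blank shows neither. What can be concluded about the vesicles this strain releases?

I start with what could put vesicles there artificially. The broth blank excludes medium and equipment as sources, while centrifugation and filtration remove cells before pumping begins. There is no detergent, chelator or sonication to strip outer membrane from bacteria, and PBS is close to isotonic with ordinary broth.

Next I wonder whether recirculation ruptures or traps vesicles. A 100 kDa membrane has pores far smaller than they are, Hydrosart is hydrophilic and binds little protein, and objects this small tolerate ordinary crossflow shear well. Some will remain in the tubing and cassette, but that mainly lowers yield. To mislead me, 40 minutes of pumping would have to remodel most of the population into uniform closed spheres, which seems unlikely.

Then I consider selection by size. Pelleting can aggregate vesicles, and the 0.22 μm filter removes clumps and unusually large ones, while the very smallest may sediment incompletely. However, 100–140 nm is comfortably below the filter rating, and three hours at 150,000 × g should readily collect that size. These steps could trim the tails of the distribution, but are unlikely to have created the population seen.

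I conclude that, under these growth conditions, the strain reproducibly releases closed, porin-rich vesicles consistent with an outer membrane origin, and that those recovered measure about 100–140 nm by electron microscopy. I would not infer total output or the absence of larger vesicles, nor assume that every gel band is vesicle cargo, since flagella can pellet alongside them.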